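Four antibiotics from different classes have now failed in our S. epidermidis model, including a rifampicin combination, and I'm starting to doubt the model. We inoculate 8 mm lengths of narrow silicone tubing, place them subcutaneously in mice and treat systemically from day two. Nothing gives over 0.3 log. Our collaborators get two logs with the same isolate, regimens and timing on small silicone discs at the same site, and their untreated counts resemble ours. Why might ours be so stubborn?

My best bet is the lumen. Nothing flows through subcutaneous tubing, and tissue and immune cells plug it, probably keeping drugs out, whereas a disc is exposed to tissue fluid all over. Sonication recovers those protected bacteria, which could dominate your count and hide good killing outside, even with similar untreated totals.

Split the tubing lengthwise before inoculation and implant it with the opened lumen facing down against the tissue, checking that no piece has flipped before closing. The gain is uncertain, so run opened tubing, intact tubing and your collaborators' discs side by side, with vehicle and the rifampicin combination. At harvest, note orientation and plugging. Count the intact lumen flush, the sonicated pieces and the surrounding tissue separately, remembering that flushing leaves some luminal biofilm behind. If tissue, discs and opened tubing respond but intact tubing doesn't, geometry is the answer.

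If the discs also fail in your hands, suspect drug exposure next. Compare formulation and dose calculations, and measure a plasma level. Then compare inoculation, since a longer preincubation or filling the lumen can give an older, more tolerant biofilm by day two. It's also worth plating survivors on rifampicin agar, although resistance wouldn't explain all four failures.

For ranking systemic drugs, I'd switch to discs or opened tubing, though success there doesn't show that a drug would clear a closed device. If catheter infection is your real question, keep the intact tubing as a stringent model, or use a vascular catheter model for lock therapy or blood flow.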